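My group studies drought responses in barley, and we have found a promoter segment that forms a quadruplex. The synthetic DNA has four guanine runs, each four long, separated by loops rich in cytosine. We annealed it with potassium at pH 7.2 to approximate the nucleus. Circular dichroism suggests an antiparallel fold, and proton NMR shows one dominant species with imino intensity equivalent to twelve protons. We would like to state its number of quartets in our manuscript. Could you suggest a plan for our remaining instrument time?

Spend that time measuring your existing folded sample at several pH values, especially below 6. Twelve protons could mean three quartets, or four with one unseen. Cytosines from your loops may pair against an end quartet. Near neutrality, proton uptake and release by that pair can smear all four adjacent imino resonances into the baseline. Simply running colder may leave them missing, because the loop motion can be hard to freeze out.

1. Keep your present preparation, since one species dominates. If you need another, start with 20 mM potassium phosphate and 30 mM KCl, compare rapid and slow cooling at about pH 5.8 and 7.2, and choose conditions that favor the same species.

2. Acquire spectra at 25 °C at approximately pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Change only the pH. Annealing again could give you a different mixture of folds.

3. Compare resolved aromatic peaks throughout. Steady conformer ratios and a recognizable fingerprint, with iminos fading and reappearing, indicate a local process. A new family of peaks suggests refolding, in which case the acidic result cannot stand for pH 7.2.

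4. Integrate where the iminos are most complete. The number of quartets is A/(4a), with A the dominant species' whole Hoogsteen imino area and a the mean area of its resolved single protons. Use areas because four recovered protons can share one peak. Give alkaline spectra less weight, as exchange with water also weakens signals.

5. Compare your cytosine total with the number of H5–H6 TOCSY cross-peaks. Too few suggests exchange or overlap. Guanine H8 signals that move with pH help identify the affected end.

6. At your counting pH, establish a closed H1–H8 NOE cycle for every quartet, resolving ambiguities with site-specific nitrogen-15 labels.

The evidence for this effect is slim and its mechanism is inferred. Your barley DNA may lose signals over a different pH range or not at all, which the series will let you check.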